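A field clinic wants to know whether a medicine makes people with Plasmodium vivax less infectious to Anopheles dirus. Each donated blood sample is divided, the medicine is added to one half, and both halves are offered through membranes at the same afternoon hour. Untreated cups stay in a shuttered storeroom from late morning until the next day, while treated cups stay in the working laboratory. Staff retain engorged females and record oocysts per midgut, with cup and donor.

Start with what produces a count. Let m be the mean oocyst count in lit, untreated mosquitoes. Suppose the medicine multiplies it by r, and darkness around the meal multiplies it by k.

The lit, treated group then averages mr, and the dark controls average mk. Their ratio is r/k, so the apparent efficacy is 100 × (1 − r/k), whereas the true efficacy is 100 × (1 − r). If k exceeds one, even an inactive medicine appears to block.

For P. falciparum in Anopheles coluzzii, darkness does raise both prevalence and intensity, even at the same feeding hour and with similar meals. Matching the hour and selecting engorged females therefore cannot be assumed to make k equal one. The evidence comes from one laboratory, colony and strain, so for the clinic's species this direction is an expectation to verify.

The existing counts cannot separate r from k. If both groups share their lighting, however, the ratio becomes mrk/mk, which is r. The procedure follows from that cancellation.

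1. Treat all cups alike, with three hours of darkness before feeding, foil during feeding and about 18 hours in an opaque container afterwards. Then resume the 12:12 cycle.
2. Put treated and control cups in each room, and check temperature and humidity inside the containers.
3. Estimate k by splitting one cohort, fed the same untreated blood, between dark and lit cups in one incubator. Repeat over several feeds and compare meal sizes in a subsample.
4. Model prevalence as binomial and counts as negative binomial, adding zero inflation if needed. Make treatment and any varied lighting fixed effects, make feed and cup random effects, and inspect each feed.
5. Report 100 × (1 − treated/control) with the control values. Do so for both prevalence and intensity, because prevalence saturates as counts rise.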